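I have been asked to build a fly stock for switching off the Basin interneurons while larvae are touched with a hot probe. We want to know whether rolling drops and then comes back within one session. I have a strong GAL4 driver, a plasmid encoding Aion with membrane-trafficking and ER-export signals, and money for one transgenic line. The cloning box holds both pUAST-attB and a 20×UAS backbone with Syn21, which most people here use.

My instinct is to take the stronger backbone, but those signals already put more channel on the surface per unit of expression. Adding heavy expression could weaken rolling in the dark. I would then have less response to suppress and no normal state to return to.

So I will use pUAST-attB, which has 5×UAS, at attP2, and leave out Syn21 as a precaution. That should be enough to silence, although the evidence comes from one circuit and I must check mine.

My first assay will use no activating light. I will compare dark-reared, retinal-fed larvae with both parental controls and no-retinal siblings. A good light response cannot replace this, since impaired larvae can still be inhibited. If rolling is abnormal, I will exclude light leaks and then lower expression.

Once the baseline passes, I will give 460 nm at 0.08 mW/cm² for 30 seconds. Separate larvae will test duration and immediate reversal with 595 nm at 7 mW/cm². I will raise expression only if the baseline is normal and inhibition is inadequate.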